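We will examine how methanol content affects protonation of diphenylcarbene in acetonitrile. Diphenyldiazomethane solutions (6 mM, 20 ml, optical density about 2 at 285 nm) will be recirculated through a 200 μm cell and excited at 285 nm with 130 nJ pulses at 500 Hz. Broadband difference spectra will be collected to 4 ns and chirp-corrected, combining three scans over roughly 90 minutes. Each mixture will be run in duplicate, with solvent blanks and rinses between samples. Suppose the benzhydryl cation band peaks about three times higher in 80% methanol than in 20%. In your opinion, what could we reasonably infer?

The band near 435 nm measures how much benzhydryl cation is present at each delay. Its peak depends on how much carbene is generated, how well protonation competes with intersystem crossing and other reactions, and how quickly methanol captures the cation.

Precursor depletion and photoproduct accumulation could distort amplitudes over 90 minutes, but the photon supply is too small. The pump delivers 65 μW, or roughly 0.35 J in total, equivalent to 0.8 μmol of photons against 120 μmol of precursor. Even at unit quantum yield, only about 0.7% is converted, far too little to explain a threefold difference.

Other signals could also contribute at this wavelength. Solvent and window responses cluster around time zero and appear in the blanks, while the main carbene bands lie further into the ultraviolet. Without protonation, there would be carbene absorption and its decay, but no distinct band growing near 435 nm as the singlet disappears. At an optical density of 2, both mixtures also absorb essentially the whole pump pulse.

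Cation capture matters for the numerical interpretation, because the peak occurs where formation balances loss. More methanol should shorten the cation's lifetime and lower its peak, so this works against the observed increase.

The reasonable inference is that the methanol-rich mixture protonates singlet diphenylcarbene more effectively, giving roughly three times the peak cation population, assuming similar band shapes and strengths. That factor is not itself a ratio of rate constants or total yields, which would require fitting the rise and decay in each mixture.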